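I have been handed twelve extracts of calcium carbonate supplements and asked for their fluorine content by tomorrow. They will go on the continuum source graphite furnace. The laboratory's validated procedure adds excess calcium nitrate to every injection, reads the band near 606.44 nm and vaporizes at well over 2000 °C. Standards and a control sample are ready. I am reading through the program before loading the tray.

Does that much heat matter with so much calcium present? It would if I were measuring GaF. There I would stay near 1300 °C, because hotter vaporization lets calcium divert fluorine, probably into CaF, and reduces recovery. But this procedure adds calcium as the reagent and reads CaF itself. Calcium capturing fluorine is what produces my signal, so the GaF temperatures do not apply, and cooling that far would only weaken the response. I will keep the validated program, run the blanks, standards and control, and measure the extracts as usual.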